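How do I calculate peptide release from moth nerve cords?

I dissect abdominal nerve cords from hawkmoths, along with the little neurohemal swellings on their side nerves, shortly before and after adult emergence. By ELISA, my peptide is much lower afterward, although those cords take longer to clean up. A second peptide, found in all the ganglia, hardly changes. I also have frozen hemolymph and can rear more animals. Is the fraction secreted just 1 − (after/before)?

Best answer: First find out whether those swellings made it into the tube. If they hold most of your peptide and tear off more often at one stage, you will see a large drop without any secretion. The ganglionic peptide will stay level, because a recovery control only reports on the tissue it occupies.

Crab pericardial organs show how serious this can be. Their ecdysis-triggering hormone is concentrated on bars that are easily lost around the molt, so dissection alone can mimic about 95% depletion while the widespread peptide CCAP changes little. That figure does not transfer to moths, but you can check your own preparation.

1. Double-immunolabel whole mounts for both peptides. Accept the second as a dissection control only if it shares the target's locations.
2. Inspect each new cord before extraction for every target-rich structure. Reject incomplete cords on anatomy alone, report rejections by stage, and give amounts per complete cord.
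3. At a single stage, compare complete cords with cords whose target-rich parts you have snipped off. If snipping reproduces your drop, the unscored samples cannot demonstrate depletion.
4. Compare verified complete cords from immediately before and after emergence. Stain a separate set to see whether the terminals remain but have emptied.
5. Assay hemolymph at closely spaced points through emergence. Confirm that the signal co-elutes with synthetic peptide on HPLC, since nonspecific material inflates titers.
6. Multiply concentration by hemolymph volume, using 1 nM = 1 pmol/ml, to see whether the stores could supply the peak. This ignores clearance, so it does not give the fraction secreted.

The first two steps matter most. If the target proves evenly distributed, or the cords reliably come out whole, the concern is much smaller. Until then, report the amounts recovered, say that stage-dependent tissue loss could explain the difference, and give no percentage.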